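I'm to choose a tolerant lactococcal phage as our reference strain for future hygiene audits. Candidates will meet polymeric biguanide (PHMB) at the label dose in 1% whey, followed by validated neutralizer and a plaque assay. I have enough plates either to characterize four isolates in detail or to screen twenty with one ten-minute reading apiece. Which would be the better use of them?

Carried-over sanitizer harming the lawn is the obvious worry, but the neutralizer's validation covers that. I'm less comfortable ranking by a number that assumes each thing detected is a single thing. When units join and the method can't see the join, it finds too few. DNA cloning has an error with that logic, though another mechanism: a circle with two inserts and two vector copies can pass for one of each, because short-read assembly merges the copies.

My joined units would be phages sharing a plaque. An isolate that survived perfectly in clumps of 100 would seem to have lost two logs. I could discard the very strain I'm looking for, and a lone reading would give me no hint.

PHMB can indeed clump phages without destroying them, and the neutralizer control is blind to that because its phage never sees active product. So I'll take the four. Each gets three trials, sampled before addition and at 2, 10, 20 and 30 minutes, with consecutive tenfold dilutions plated. I'll look for counts that don't fall tenfold and titers that bounce back by more than the water control varies. An isolate that repeatedly does either gets no log reduction, only a minimum survival from its highest well-supported titer at ten minutes or later. Before calling any isolate sensitive, I'll ask for electron micrographs.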